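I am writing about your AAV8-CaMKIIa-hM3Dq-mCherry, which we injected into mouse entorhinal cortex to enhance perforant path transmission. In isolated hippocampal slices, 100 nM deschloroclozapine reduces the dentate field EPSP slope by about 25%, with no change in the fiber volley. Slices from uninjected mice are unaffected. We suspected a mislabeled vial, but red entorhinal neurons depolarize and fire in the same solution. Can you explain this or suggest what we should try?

The likeliest explanation is that the vector is correct and hM3Dq is reducing glutamate release at the terminals. Firing in red entorhinal neurons is what hM3Dq should produce, but isolated hippocampal slices lack those cell bodies, so you see only its action on axons. Gq signaling there can inhibit release, as native muscarinic receptors do at several hippocampal synapses. Your stable fiber volley argues against reduced axon recruitment. Terminal hM3Dq does not suppress release in every pathway, so confirm this in yours.

First, measure paired pulses at a 50 ms interval before and during deschloroclozapine. A rising ratio supports lower release probability. Test the medial and lateral paths separately, since their baseline ratios differ, and use a fresh slice for each application because washout can be slow.

The mechanism may be intrinsic to the terminal, such as calcium channel inhibition, which you are unlikely to overcome by changing dose. Alternatively, a released messenger may feed back on it. To test this, preincubate with 2 µM AM251, 200 nM DPCPX, 2 µM CGP55845 and 1 µM LY341495 to block CB1, A1, GABA-B and group II metabotropic glutamate receptors. If the cocktail prevents the depression, try the components individually.

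Less likely, virus has spread into the dentate, where granule cell depolarization would reduce the synaptic driving force. Look for red hippocampal cell bodies, particularly if the paired-pulse ratio is unchanged, and reduce the injection volume if you find them. Slices expressing mCherry alone would complete your controls.

To increase entorhinal drive, activate the cell bodies in vivo, ideally by infusing agonist into entorhinal cortex. Systemic dosing, or bath application to connected slices, also reaches the terminals, so you could get more firing with less release per spike and would need to measure the net effect. For experiments in isolated slices, I would switch to ChR2 or Chronos to drive the pathway, or use theta-burst LTP with GABA-A inhibition reduced if you need stronger synapses.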